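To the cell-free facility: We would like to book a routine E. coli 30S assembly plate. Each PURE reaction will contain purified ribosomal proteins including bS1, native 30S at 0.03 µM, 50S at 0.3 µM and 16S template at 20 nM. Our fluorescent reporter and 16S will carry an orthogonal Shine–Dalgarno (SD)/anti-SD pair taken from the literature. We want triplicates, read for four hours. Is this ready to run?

Your design borrows its selectivity from someone else's assay. Selectivity is a matter of degree and needn't survive a change of conditions, which matters most when the intended signal is faint. Your new subunits will be feebler than the native ones beside them, so even occasional native translation of the reporter could inflate the yield we send you, or bury it.

Please let us qualify the pair in our PURE before booking. Some labs find no leak, while others get about 10% of normal expression, for reasons still untested. We would run your reporter and a normal one against native and engineered subunits separately, with a blank lacking 16S. We want native output from your reporter to be small relative both to the normal reporter and to the matched subunits' output.

Should it fail, we could complement both the standard strong SD and the native anti-SD, keeping the start-codon spacing. That can lower leak to background, around 2%, and improve discrimination. The resulting subunits accept other messages, but only native silence on the reporter is required. We would put the replacement through the same test before running your triplicates.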